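To learn what a binding site does, you disable it and see what suffers. Microbiologists do this with a site where RNA polymerase binds the alarm molecule ppGpp. Their customary mutant tolerates DNA damage fairly well, possibly because it still binds a little, whereas a more thorough mutation reveals that the site matters greatly.

Cell biologists meet something similar when they cripple ORAI calcium channels and find calcium still oscillating. A faint influx probably sustains the rhythm, making the channels seem dispensable. In both cases, "on" and "off" look alike, apparently because "off" is partly on. Please keep that in mind as we turn to your project.

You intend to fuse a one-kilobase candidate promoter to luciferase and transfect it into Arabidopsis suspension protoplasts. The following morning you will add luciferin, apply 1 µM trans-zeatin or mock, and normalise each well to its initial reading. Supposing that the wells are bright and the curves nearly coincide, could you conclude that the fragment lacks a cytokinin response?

You too would be inferring irrelevance from a small gap between two states, and unrecognised activity in the lower state narrows such gaps. Your mock wells stand where those mutants do. The plasmid is expressed without cytokinin, and a night's worth of luciferase probably dwarfs whatever the hormone adds. Normalising cannot recover the lost contrast, so you could write off a responsive fragment.

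Unlike those researchers, you have an easy handle on the problem in the clock. In these cells, overnight background covers most of the induction even as endogenous genes respond. Add 200 µM luciferin about 6 hours after transfection, read for an hour, and then give the zeatin. Include a known responsive reporter, and before calling your fragment negative, try an 8-hour rest as well, which a weakly responding promoter may need.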